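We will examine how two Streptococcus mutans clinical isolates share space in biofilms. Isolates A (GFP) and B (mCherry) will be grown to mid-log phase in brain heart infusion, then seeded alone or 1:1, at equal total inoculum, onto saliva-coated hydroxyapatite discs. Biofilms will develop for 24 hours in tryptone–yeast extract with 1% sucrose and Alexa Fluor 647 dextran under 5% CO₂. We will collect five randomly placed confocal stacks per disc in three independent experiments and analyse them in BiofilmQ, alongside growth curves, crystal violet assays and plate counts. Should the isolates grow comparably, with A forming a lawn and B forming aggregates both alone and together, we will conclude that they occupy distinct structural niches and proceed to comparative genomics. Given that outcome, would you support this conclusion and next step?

The comparison I care about is between isolates, but each carries its own reporter and grows with a matrix probe, so I want to know what those additions could do. Saliva can favour one isolate's adhesins, and sucrose drives glucan production, but both belong to the tooth environment being modelled. Differences they reveal would be relevant biology.

The dextran is less clearly innocent. It labels the matrix because glucosyltransferases incorporate it, and S. mutans also has surface proteins that bind dextran and can clump cells. Clinical isolates can differ in that response, so equal exposure does not guarantee equal effects. A trace of small dextran would probably do little beside the glucan made from 1% sucrose, although neither size nor dose is given.

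The reporters concern me more. S. mutans ferments sucrose and can push biofilm interiors to roughly pH 5 or below. Common GFP variants lose much of their fluorescence there, while mCherry tolerates acid far better. If A built mounds with acidic interiors, those could go dim, leaving better exposed cells looking like a lawn while equivalent mounds of B stayed bright. Both proteins also need oxygen to mature, though incubation in air with CO₂ makes that a weaker explanation for the difference. Comparable growth argues against a heavy expression burden, but growth curves, crystal violet and plate counts cannot verify shape. Seeing the same patterns alone and together does not help either, because each label follows its isolate throughout.

I would support the conclusion after one added control: grow the untagged parents separately without dextran, rinse in neutral buffer, and image both with the same nucleic acid stain. I think the difference is more likely real than not, but the risk of seeking genes for a labelling effect justifies this small experiment. If the lawn and aggregates persist, I would proceed to genomics, taking distinct niches to mean that each isolate keeps its own architecture when they share a surface.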